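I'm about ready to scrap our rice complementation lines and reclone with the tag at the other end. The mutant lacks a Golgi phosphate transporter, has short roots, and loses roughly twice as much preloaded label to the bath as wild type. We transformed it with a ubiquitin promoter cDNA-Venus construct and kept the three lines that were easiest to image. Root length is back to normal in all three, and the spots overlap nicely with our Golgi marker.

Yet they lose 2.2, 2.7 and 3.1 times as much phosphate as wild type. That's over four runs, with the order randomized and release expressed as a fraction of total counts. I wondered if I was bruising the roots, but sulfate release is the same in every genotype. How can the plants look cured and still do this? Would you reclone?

I wouldn't move the tag yet. My best bet is overexpression, since you used a strong promoter and probably picked the brightest lines. Too little transporter could leave Golgi phosphate to be secreted, while too much could put some at the plasma membrane, leaking just as much even though growth is restored and most signal is in the Golgi. Normal sulfate release argues against bruising.

Check whether efflux tracks Venus abundance, and look for a faint surface rim using an outline stain, with the Golgi signal saturated and identical settings across lines. Compare total uptake and root phosphate too, since altered pools can shift fractional release. Also overexpress the fusion transiently in wild-type Nicotiana benthamiana leaves. Phosphate-specific release above empty vector there can't be failed complementation, though no rise is inconclusive.

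Assay dim lines if you can recover any, but judge rescue in at least two native-promoter lines with near wild-type transcript levels, alongside an untagged version. Move the tag only if the untagged protein rescues efflux and the fusion fails at comparable expression. Keep your current lines as a separate gain-of-function experiment.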